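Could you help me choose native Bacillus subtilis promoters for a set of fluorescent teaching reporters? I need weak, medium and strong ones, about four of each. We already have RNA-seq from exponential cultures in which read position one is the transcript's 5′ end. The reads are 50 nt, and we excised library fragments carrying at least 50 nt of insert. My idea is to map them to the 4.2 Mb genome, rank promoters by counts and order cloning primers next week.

Your ranking depends on which insert lengths each promoter contributes. Even after that excision, something like half the reads may reach the 3′ adapter. Mapping them raw loses most of those, while trimming and pooling could make a source of short products look like a strong reporter promoter. I would proceed as follows.

1. Locate the adapter in the raw reads and plot its starting position. Search for your actual primer tail, which default checks can miss. If you don't know it, look for a recurring sequence after genome-matching prefixes.

2. Remove it, preserving every 5′ end and noting insert lengths. Align trimmed and untouched reads end-to-end.

3. Match the remaining reads exactly by their 5′ prefixes, shortening by one base until each matches. Skip this if adapter is rare and nearly everything aligned at full length.

4. Begin with a 15-nt floor and adjust it using shuffled reads. Chance hits number about 2G/4^k for genome size G and match length k, or roughly 0.008 here. List shorter matches as tentative.

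5. Count 5′ bases on each strand, assigning 1/n to each of n equally good locations, and save unique-only counts too. Separate full-length reads, adapter-confirmed short inserts and other rescued prefixes, whose matches may end through errors or mispriming.

6. Verify that the extra mapped reads roughly equal the adapter-bearing reads long enough to map, and that they gather at known starts.

7. At each length, divide a candidate set's share of mapped reads by its share of the genome. Uniform coverage gives 1. Include non-promoter controls, then repeat with unique reads, requiring adapter for short ones.

Choose your three tiers from the full-length counts and flag candidates dominated by short inserts. Those might reflect abortive initiation, but this is uncertain because random priming also shortens inserts. Measure reporter fluorescence before fixing the labels.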